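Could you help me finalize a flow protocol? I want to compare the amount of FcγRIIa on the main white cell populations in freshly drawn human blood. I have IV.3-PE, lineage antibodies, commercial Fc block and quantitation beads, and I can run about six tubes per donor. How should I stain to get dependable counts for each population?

Most people would titrate IV.3 until the B cells look clean and then subtract background. That undercounts FcγRIIa, because counting requires saturation. Yet at saturation IV.3 also labels FcγRIIb on B cells, and can overcount wherever that receptor is present.

Keep the full dose. Between your Fc block and IV.3, apply unlabeled 2B6 N297Q at 10 µg/mL to mask FcγRIIb. This clears the unwanted B-cell staining efficiently. Since experience differs from lab to lab, spend your six tubes on duplicates with 2B6, without it, and without IV.3. Make the blocked stain your standard.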